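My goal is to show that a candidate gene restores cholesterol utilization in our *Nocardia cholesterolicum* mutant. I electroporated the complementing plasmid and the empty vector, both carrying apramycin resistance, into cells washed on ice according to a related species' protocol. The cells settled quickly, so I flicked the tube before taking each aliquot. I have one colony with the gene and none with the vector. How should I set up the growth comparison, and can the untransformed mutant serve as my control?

You need several independent transformants of each construct first. A lone colony could carry an unrelated change, and the untransformed mutant does not control for the vector or antibiotic.

The most promising change is to wash at room temperature. Rapid settling suggests clumps, which ice-cold washing can produce in this species. They probably restrict access to DNA, so repeating the same preparation may leave you short again.

1. Seed 100 mL of brain heart infusion, containing 1% glycine and 0.25% Tween 80, with 1 mL of overnight culture. Shake at 200 rpm and 30 °C until the OD600 reaches roughly 1.2.
2. Without icing the flask, pellet the cells for 10 minutes at 2,400 × g and 15 °C.
3. Use room-temperature liquids for three deionized water washes and one 10% glycerol wash, keeping that speed and duration. A sensible volume is 50 mL. Check for persistent lumps each time.
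4. Suspend in 0.75 mL of 10% glycerol, and only now use ice. Proceed immediately, as freezing has not been validated.
5. Combine 40 µL portions with 5–6 µg of either plasmid, or no DNA. Pulse in 1 mm cuvettes at 1.25 kV, 25 µF and 100 Ω.
6. Recover for two hours at 30 °C in 400 µL of brain heart infusion, then select on 50 µg/mL apramycin for three to five days. Expect modest numbers, and require an empty no-DNA plate.
7. Confirm clones by PCR, repeating negative colony reactions before discarding anything.
8. Compare several clones per construct with vector-carrying wild type, both on cholesterol and on a permissive carbon source.

The size and cause of the benefit remain uncertain, with evidence from just one strain. If colonies stay scarce, compare both wash temperatures on split cultures at equal density and final chilling before altering the pulse. Score clumping microscopically and divide colonies by the product of DNA micrograms and fraction plated.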